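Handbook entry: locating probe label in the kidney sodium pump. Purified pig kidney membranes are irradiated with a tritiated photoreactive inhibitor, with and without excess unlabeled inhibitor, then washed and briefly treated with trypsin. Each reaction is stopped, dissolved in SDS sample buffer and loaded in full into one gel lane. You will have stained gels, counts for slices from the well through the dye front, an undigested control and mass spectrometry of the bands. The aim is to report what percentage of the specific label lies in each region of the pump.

The usual approach divides each band's specific counts by the lane total, which misleads if labeled pieces never reached the lane. That can happen when a nicked complex is solubilized and only its gradient peak is analyzed, because domains can detach while the peak barely moves. Here each reaction goes onto the gel in full, so the usual calculation is right.

1. Subtract counts with competitor from counts without it, at matched protein loading, to remove nonspecific labeling.
2. Assign competable bands from the mass spectra, because competition alone does not establish identity.
3. Group precursors with their products, since partial cleavage spreads one region over several bands.
4. Divide each region's specific counts by the sum for all pump fragments to obtain its share. No correction for detached domains is needed.
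5. Compare that sum with the undigested control to check recovery.
6. Report the percentages as shares of incorporated label. They also reflect crosslinking efficiency, so they give neither affinity nor site number.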